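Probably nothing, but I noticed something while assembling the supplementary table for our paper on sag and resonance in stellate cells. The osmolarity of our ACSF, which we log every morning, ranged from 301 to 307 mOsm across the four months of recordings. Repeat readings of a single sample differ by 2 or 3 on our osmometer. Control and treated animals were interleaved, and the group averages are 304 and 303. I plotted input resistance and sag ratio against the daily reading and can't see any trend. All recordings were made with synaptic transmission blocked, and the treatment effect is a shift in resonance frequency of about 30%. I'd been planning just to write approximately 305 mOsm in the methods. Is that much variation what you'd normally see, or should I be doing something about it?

Yes, that's normal, and you don't need to do anything about it. A range of 301 to 307 mOsm is about 1% either side of the middle, which is what you'd expect from ACSF made up routinely over four months. With repeat readings differing by 2 or 3, a good part of that spread is probably the osmometer itself.

It also isn't a plausible explanation for your result. The groups were interleaved, their averages differ by only 1 mOsm, which is less than your measurement repeatability, and neither input resistance nor sag tracks the daily reading. A difference that small wouldn't produce a 30% shift in resonance frequency, so there's no reason to exclude days, add a covariate or run more controls.

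Writing approximately 305 mOsm would be fine, but since you have the numbers, I'd give the range: "ACSF osmolarity was measured daily and ranged from 301 to 307 mOsm." You can put the two group means in the supplementary table you're already assembling, and carry on with the paper.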